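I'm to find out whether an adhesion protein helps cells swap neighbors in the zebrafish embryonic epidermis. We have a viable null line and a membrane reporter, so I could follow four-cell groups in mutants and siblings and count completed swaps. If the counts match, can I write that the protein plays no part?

That would only show that swaps can finish when every cell lacks it. In the fly pupal retina, depleting Hibris from all four cone cells barely affects their exchange, while depleting only those losing contact disrupts it. That isn't established for fish, but my null has no mutant cells touching normal ones, so it can't tell me.

I need marked mosaics. I'll sort groups by whether mutant cells lose contact, gain it or surround the group, separating one affected partner from two. Once wild-type groups finish, extra failures in any mixed class over fully mutant groups with mutant surroundings would reveal a hidden effect. Mosaics go into the schedule.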